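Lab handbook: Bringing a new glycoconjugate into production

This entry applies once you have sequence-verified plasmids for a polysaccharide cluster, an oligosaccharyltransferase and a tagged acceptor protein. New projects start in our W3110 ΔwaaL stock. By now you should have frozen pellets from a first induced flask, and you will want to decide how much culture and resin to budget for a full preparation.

1. Read the host genotype. Disrupted wbbL stops native O-antigen synthesis, but the remaining cluster can still hinder glycosylation.
2. Immunostain a ligase-positive strain carrying your cluster. This confirms synthesis, though not transfer.
3. Measure conversion as G/(G+U) on an unsaturated anti-tag blot, using background-corrected ladder (G) and unmodified (U) signals. Verify the ladder with glycan antiserum and a transferase-free control. If conversion is high, keep the host.
4. If it is low, try removing wbbH through wbbL by Lambda Red and marker excision before optimising induction. A responsive system can yield about ten times more sugar. Preserve wecA and anything else your pathway borrows.
5. Compare both hosts with identical plasmids, because evidence for the benefit covers few systems. Start with 1 mM IPTG at OD600 0.6-0.8, then 10-12 hours at 30 °C.
6. Assay purified conjugate sugar per litre, since lower carrier expression alone can raise the fraction. Budget resin from the final host's yield.
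7. If conversion remains poor, examine glycan supply and expression balance, as either can limit transfer.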